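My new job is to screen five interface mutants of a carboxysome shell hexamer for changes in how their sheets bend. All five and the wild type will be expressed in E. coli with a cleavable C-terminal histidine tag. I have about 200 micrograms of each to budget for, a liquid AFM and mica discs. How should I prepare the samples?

The property I am comparing is one that mounting could erase. Whenever soft objects cling closely to a stiff surface, they may all conform to it, and their differences vanish.

If I trimmed these proteins to their native ends, they might stop adsorbing. Forcing them onto mica with magnesium and heavier loading can give flat sheets, probably through direct adhesion. Six flat samples would tempt me to say that none of these residues affects bending.

All six will therefore keep the same tag and linker, which probably acts as a leash long enough to let the sheet curve. I'll use phosphate at pH 6.5 to help charge the histidines, with no divalent cations, and start at 50–100 ng, adjusting each load to get separate islands. The wild type goes first, since some proteins stay flat even when tethered. For each patch I'll calculate slope as arctan(rim rise / horizontal distance).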